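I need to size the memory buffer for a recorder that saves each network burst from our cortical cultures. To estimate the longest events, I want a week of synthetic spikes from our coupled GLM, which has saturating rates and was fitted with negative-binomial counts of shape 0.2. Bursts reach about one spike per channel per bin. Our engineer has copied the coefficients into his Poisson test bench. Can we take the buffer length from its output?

Restore the fitted noise first, or you may oversize the buffer. Negative-binomial counts produce stretches of silence that seem to shut bursts down, so his version will probably burst often and for too long. Refitting with Poisson would probably leave you very few bursts instead.

Have him multiply each channel's mean, in every bin, by a fresh gamma draw with shape 0.2 and scale 5 before Poisson sampling. Check the resulting durations, especially the longest, against real recordings. No correction factor is established, so run both versions if you need the difference.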